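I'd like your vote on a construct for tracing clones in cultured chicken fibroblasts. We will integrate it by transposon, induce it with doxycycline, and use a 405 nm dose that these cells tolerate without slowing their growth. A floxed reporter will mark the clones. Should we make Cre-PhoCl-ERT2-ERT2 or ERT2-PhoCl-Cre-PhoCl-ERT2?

Violet phototoxicity is what people usually ask about, but your tolerated dose covers that.

Your candidates have equally many anchors and differ in how many breaks set the cargo free. If breaks are independent and uncommon, demanding a pair leaves far less cargo available than demanding one.

The symmetrical version could thus give you red cells but few traceable clones. In stable, inducible human HEK293T cells, it can photoconvert with no detectable recombination. That may reflect the two cuts or the truncated Cre in that construct, so for chicken cells it is a suspicion.

I would make the first, keeping Cre full-length with its N-terminus exposed and placing about seven glycine-serine residues between the ERT2s. A single PhoCl cleavage then detaches both. Limit its residual leak with a low, 24-hour doxycycline pulse, starting at 2-10 nM and retuning for your cells, and illuminate promptly after washout. To settle the comparison, test both with and without light and score the reporter at five to six days. A working construct should switch clearly more cells than its doxycycline-only control.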